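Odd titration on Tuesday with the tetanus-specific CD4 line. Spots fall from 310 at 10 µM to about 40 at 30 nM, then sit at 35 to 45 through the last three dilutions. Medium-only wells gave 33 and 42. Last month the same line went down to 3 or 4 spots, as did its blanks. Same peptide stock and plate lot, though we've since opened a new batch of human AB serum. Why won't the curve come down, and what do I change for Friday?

Your curve has come down, but to a higher background: the tail matches your blanks, so about 38 spots per well have nothing to do with the titration. The new AB serum is the main suspect, since some lots stimulate cells nonspecifically.

For Friday, use the old lot if any remains, or otherwise a proven lot or a serum-free medium such as AIM V. Wash the cells and rest them in it overnight on Thursday without IL-2, because activation can carry over from culture. Use it for blocking the plate and diluting peptide too.

Beside the titration, compare that medium with the new serum, using triplicate blanks, 10 µM peptide and cell-free wells in each. Add presenting cells alone, if you use them, and T cells alone.

- If blanks are high only with the new serum, you have your answer. Check that it was heat-inactivated like the old one (56°C for 30 minutes), and replace it if so.
- If T cells alone make spots in both media, the line is probably still activated from restimulation, IL-2 or growth in the new serum. Assay 10 to 14 days after restimulation and about two days after the last IL-2.
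- If spots appear only when presenting cells are included, try another batch of those.
- If cell-free wells have spots, suspect aggregates or contaminated reagents. Make fresh buffers and pass the detection antibody through a low-binding 0.2 µm filter.
- If everything is clean, Tuesday may have been transient activation or stray peptide in the medium. Plate blanks first from a fresh reservoir, and test the new serum with an overnight exposure before trusting it.

Should the background persist, thaw an earlier vial into proven serum. Tuesday's data will still give a rough EC50 with a fitted baseline, though weak responses at 30 nM and below are lost in the noise. Before buying more serum, screen two or three lots on this line and reserve the best.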